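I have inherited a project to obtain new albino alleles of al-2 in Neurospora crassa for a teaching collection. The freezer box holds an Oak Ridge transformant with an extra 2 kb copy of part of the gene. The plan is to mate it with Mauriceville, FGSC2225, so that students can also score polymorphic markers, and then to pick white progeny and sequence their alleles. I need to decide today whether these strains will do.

The extra copy sits in the Oak Ridge nucleus, which is known to perform repeat-induced point mutation (RIP). I would worry if Mauriceville carried it, because that isolate is a natural rid mutant whose genome largely escapes RIP even with a proficient mate. I would then move the duplication into a proficient background first. But RIP acts before the nuclei fuse, and Oak Ridge still mutates its own repeats in this pairing. I am not averaging parental rates either. I will set up the cross as written and screen for white progeny.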